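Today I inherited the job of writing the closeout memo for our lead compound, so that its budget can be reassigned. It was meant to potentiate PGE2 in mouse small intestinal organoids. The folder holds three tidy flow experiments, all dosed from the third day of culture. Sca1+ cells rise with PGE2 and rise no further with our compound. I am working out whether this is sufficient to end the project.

I cannot justify closure yet. The organoids' own YAP activity fades after roughly 72 hours, so a compound that sustains it may have missed its chance. PGE2 would have worked anyway.

I will request the same dose on Day 1, refreshed with or without PGE2 on Day 2, and flow on Day 3, alongside age-matched controls and a reference enhancer. Enhancement means the compound reproducibly adds more Sca1+ cells with PGE2 than without it. The precedent is only one compound, but until we check, my memo will say "untested early."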